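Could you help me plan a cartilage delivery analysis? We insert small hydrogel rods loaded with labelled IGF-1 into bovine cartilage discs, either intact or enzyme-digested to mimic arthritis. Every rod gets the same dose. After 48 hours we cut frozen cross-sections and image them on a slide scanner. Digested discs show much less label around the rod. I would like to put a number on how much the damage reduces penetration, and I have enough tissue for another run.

First find out whether the rods are still equal sources. Digested cartilage could empty them faster or destabilise the protein, so IGF-1 might penetrate well early and then fade. The evidence for this comes from beads in embryonic tissue, so you must establish whether and when it happens with rods.

1. Spend your remaining tissue on earlier times. Try 2, 6, 24 and 48 hours, processing intact and digested discs together.

2. Measure every rod in a thin band just inside its surface. If the scanner saturates, add a shorter exposure with identical settings for all discs.

3. Profile the cartilage separately, starting with 10 µm rings out to 200 µm and extending them if needed. Subtract the corresponding unloaded-rod background from both readings. Use one scale throughout, such as the mean first ring of the earliest intact discs.

4. Calculate the area under each profile and let residuals decide the decay model. An exponential gives a straight semilog plot. A power law gives log I = a + b log d, where I is intensity and d is micrometres from the rod. Its slope b describes decay, and a estimates log intensity at 1 µm.

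5. Before comparing cartilage, test rod signal against digestion and time by two-way ANOVA with confidence intervals. See whether the intercepts tell the same story, but don't substitute them for rod measurements, because they come from tissue signal.

6. Take your penetration figures from areas and slopes at times when the rods match. This choice matters most. Report later depletion separately, remembering that it may explain only some of the loss. Dividing by final rod intensity is not a validated correction, because the cartilage holds protein released earlier. If you have only depleted rods, say that delivery and tissue effects cannot be told apart.

7. Describe a group as being at steady state only if its consecutive profiles agree. A stable slope can hide a changing amount.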